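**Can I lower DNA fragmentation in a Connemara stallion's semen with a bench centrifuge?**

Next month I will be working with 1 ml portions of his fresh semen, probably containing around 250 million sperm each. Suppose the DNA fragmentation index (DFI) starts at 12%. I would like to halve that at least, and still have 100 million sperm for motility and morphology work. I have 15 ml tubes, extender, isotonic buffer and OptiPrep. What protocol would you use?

Most people would begin by spinning the semen down onto a 40% iodixanol cushion, perhaps through a 20% layer. That gives excellent recovery and almost no change in DFI, because the dead and fragmented sperm float on the cushion along with the rest. Only around 4% of the cells go through.

The concentration that largely tells them apart is 30%, at roughly 1.16 g/ml. Good sperm tend to float in it and damaged sperm tend to sink, so build the tube around that layer. One of your portions fills two tubes.

1. Set aside a little extra semen for baseline count, DFI, motility and morphology.
2. Make the heavy solution (40%) with 4 ml of OptiPrep, your 60% stock, and 2 ml of buffer. Make the light solution (20%) with 2 ml of OptiPrep and 4 ml of buffer.
3. Add 1 ml of warm extender to 1 ml of gel-free semen. Blend in 2 ml of OptiPrep to give 4 ml at 30%.
4. Pipette 2 ml of heavy solution into each tube, overlay with 2 ml of semen mixture, and finish with 2 ml of light solution.
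5. Spin both at 1,000 × g for 20 minutes, at room temperature.
6. Discard the surface band. Transfer the band at the 20%/30% junction to a clean tube, without disturbing the one resting on the 40%.
7. Pool the two harvests and measure them against the baseline.

From your assumed figures, expect a DFI of about 4% and somewhat more than 125 million sperm. Progressive motility and normal morphology should each improve by 10–15 percentage points. Recovery would be nearer a fifth with highly fragmented semen.

A 25% top layer would add about ten further points of progressive motility, but it returns just over a third of the sperm, which would probably miss your 100 million. Use the 20% top layer.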